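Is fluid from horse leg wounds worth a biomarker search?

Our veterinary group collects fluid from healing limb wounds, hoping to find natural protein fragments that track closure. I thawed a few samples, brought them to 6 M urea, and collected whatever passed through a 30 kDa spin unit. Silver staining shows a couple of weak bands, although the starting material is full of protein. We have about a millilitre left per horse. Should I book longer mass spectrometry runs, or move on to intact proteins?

Redo the extraction before deciding. Wound fluid filtered in urea alone can look peptide-poor even when it contains a varied mixture. Adding RapiGest or trifluoroacetic acid (TFA) before the spin gives more bands and more identifications. They probably loosen peptides from large proteins or the membrane, though the mechanism is unconfirmed. Longer runs cannot find material left in the filter.

1. Divide one horse's fluid into three 100 µL portions. Smaller inputs tend to cost identifications.
2. Give each 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4. Include RapiGest at 0.05% final in one and TFA at 0.1% in another, leaving the third as your control. This is the step that matters most.
3. Leave them at room temperature for 30 minutes.
4. Rinse three 30 kDa regenerated cellulose filters with buffer, load them, and centrifuge at 14,000 g for 30 minutes. Wash each with 100 µL of its extraction buffer and combine that with its first filtrate.
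5. Run about 22 µL of each on a 10–20% Tricine gel next to 1 µL of unfiltered fluid, then silver-stain.
6. Add 5 µL of 10% formic acid to 80 µL of each filtrate, desalt on StageTips, and run LC-MS/MS undigested.
7. Search the horse proteome with nonspecific cleavage, allowing methionine oxidation and deamidation, at a 1% false discovery rate.

A fuller lane with either additive tells you that your original extraction was the bottleneck. Adopt whichever buffer gives the most unique peptides, because similar protein totals can conceal quite different peptide yields.

The evidence for these conditions is limited, so treat the three tubes as your check that they suit horses. Also split one preparation between two filters and repeat the injections. Matching lanes can give noticeably different peptide lists, and you need that replication before calling a candidate marker absent.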